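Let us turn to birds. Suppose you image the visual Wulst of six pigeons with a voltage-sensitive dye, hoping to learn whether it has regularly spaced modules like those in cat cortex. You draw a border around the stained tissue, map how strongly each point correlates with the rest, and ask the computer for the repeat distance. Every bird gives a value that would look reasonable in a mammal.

Before celebrating, ask what a blank would give. A wavelet search must choose a winner, and when everything is active together, your border can supply it.

So make one blank per pigeon by filling its border with a constant correlation. If your analysis subtracts the mean, use a smooth decay with matched noise. Fit it exactly as before, then test the paired differences across birds. You need a departure from those blanks, along with visibly repeating patches, to call your number a spacing. Without that, modules may exist, but you have not established their spacing.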